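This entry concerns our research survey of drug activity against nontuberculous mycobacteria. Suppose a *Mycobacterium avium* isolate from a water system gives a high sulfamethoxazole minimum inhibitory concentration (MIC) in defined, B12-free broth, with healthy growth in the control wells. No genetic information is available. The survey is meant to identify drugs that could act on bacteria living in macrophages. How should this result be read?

The customary reading is "inactive," but that assumes the broth result holds inside cells. In *M. tuberculosis* with a defective B12-dependent methionine synthase (MetH), B12 strongly increases sulfamethoxazole susceptibility, and broth without it can hide an intracellular vulnerability. For *M. avium*, this is a possibility to check.

1. Repeat the MIC without B12, with B12, and with B12 plus 1 mM methionine, to detect a shift and see how much methionine reverses. The tuberculosis dose, 0.3 mM B12 in 7H9-S, is a starting point.

2. Run a MetH-intact *M. avium* strain in parallel, because a defective isolate could misrepresent the species.

3. Score only conditions that support growth without drug, since the vitamin alone might inhibit it.

4. Look for movement in either direction. B12 restores resistance in MetH-intact *M. smegmatis* that cannot make the vitamin.

5. If the MIC stays put or rises, record weak activity under the conditions tested. If it falls at least fourfold, report both MICs, sequence metH, and keep the drug in the survey until both strains have been tested in macrophages.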